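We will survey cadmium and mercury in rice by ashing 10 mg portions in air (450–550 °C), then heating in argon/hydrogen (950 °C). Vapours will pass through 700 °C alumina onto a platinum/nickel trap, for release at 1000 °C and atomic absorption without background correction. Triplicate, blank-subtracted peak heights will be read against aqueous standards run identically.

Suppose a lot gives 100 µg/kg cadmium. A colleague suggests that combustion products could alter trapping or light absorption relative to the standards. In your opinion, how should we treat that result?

Let's put the amounts on the board. Our 10 mg portion holds 1 ng of cadmium, along with milligrams of starch and protein that the standards lack. Blank subtraction cannot cancel their effects, so we need to follow where they go.

Smoke and molecular fragments can absorb at 228.8 nm, and without background correction we would count that as cadmium. But they must be in the light path when we measure. The organic matter burns during the air step, with hot alumina helping to break down or retain tars, and the gases are swept away. We read cadmium later, on heating the trap, so little background should remain.

Could those gases spoil the trap, reducing capture or broadening the peak? Peak height would be sensitive to either. However, they are mostly carbon dioxide and water, and oxidizing conditions discourage carbon deposits. Cadmium largely stays in the ash until the hydrogen step, which also reduces surface oxide on the trap where it is hot. That leaves roughly 50 to 150 µg of mostly involatile ash, a small obstacle to releasing cadmium at 950 °C. Both sample and standard cadmium then reach the detector from the same surface. A modest bias is possible, but reaching a limit of 200 µg/kg, for example, would require losing half the signal.

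We should accept the result as about 100 µg/kg cadmium and keep the aqueous calibration. A certified rice flour would document recovery as routine quality control, but combustion products give us no good reason to discount or correct the figure.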